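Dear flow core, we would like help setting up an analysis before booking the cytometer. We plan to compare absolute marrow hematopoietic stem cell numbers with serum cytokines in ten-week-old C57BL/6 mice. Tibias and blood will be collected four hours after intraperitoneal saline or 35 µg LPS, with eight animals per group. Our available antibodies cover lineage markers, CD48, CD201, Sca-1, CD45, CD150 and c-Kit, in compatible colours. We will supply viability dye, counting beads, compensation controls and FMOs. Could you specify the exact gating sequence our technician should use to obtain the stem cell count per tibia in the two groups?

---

My starting point would be lineage negative, Sca-1 positive, c-Kit positive cells that are CD150 positive and CD48 negative. However, four hours is too short for quiescent stem cells to divide, so a large apparent change could easily come from markers moving across gates.

Sca-1 is strongly induced by inflammation, which lets normally negative progenitors enter that gate. The tempting replacement is CD201, which is in the panel. But CD201 is the endothelial protein C receptor, and it can be shed by ADAM17, a protease that LPS rapidly activates. Stem cells can respond to both LPS and the cytokines it releases, so I think there is a substantial risk that they lose surface CD201 by four hours. That is an inference, but requiring CD201 could create an apparent depletion that even correlates convincingly with serum cytokines.

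What remains usable? Staining for c-Kit can dim, although a gate including intermediate cells should accommodate that. I expect CD150 and CD48 to be steadier over this interval, and together they exclude most progenitors. Dropping both Sca-1 and CD201 costs some purity, which I prefer to a bias tied to treatment. Any true exit from marrow belongs in the result.

I would therefore have the technician gate stable acquisition time, cells by scatter, singlets, viable cells, CD45 positive, lineage negative, c-Kit intermediate through bright, and finally CD150 positive and CD48 negative. The same gates should apply to both groups, guided by the FMOs. Sca-1 and CD201 should be recorded only as descriptive readouts of that final population, with neither required for counting.

Beads get their own gate before the cell scatter gate. The count per tibia is final gate events divided by bead events, multiplied by beads added, then divided by the fraction of one tibia's marrow stained. I would report this as phenotypic stem cells per tibia.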